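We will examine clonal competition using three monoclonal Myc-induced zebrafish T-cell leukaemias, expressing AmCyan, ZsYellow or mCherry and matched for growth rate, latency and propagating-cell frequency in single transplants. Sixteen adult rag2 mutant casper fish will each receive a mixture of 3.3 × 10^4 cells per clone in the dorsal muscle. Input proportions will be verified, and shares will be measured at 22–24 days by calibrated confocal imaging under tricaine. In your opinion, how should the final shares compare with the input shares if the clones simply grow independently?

A leukaemia cell in this experiment is harvested, held in suspension, mixed and pushed through a needle into muscle. It may be stressed or die along the way, but after mixing it shares the same wait and injection with cells of the other clones. Losses should therefore be roughly proportional, particularly as all three clones behaved alike after single transplantation.

Once in the muscle, only a propagating cell founds a lasting lineage, so chance could shift the shares. As a rough illustration, a frequency of one in a hundred gives 330 founders per clone and about 6% relative sampling variation, while one in a thousand gives 33 founders and about 17%. Chance takeover would require only a handful of founders. Moderate scatter is more likely, and it would favour no particular colour across sixteen fish.

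For the next three weeks, the cell divides while making its fluorescent protein. A costly label could slow it, and small differences compound: a twofold shift over roughly ten doublings needs about a 10% difference in growth rate. However, the clones were matched for growth and latency while already carrying these labels, so any burden is included in that matching. To change the answer, a label would need a substantial effect that appears only in mixtures, and there is little reason to expect one. Small residual mismatches could produce a modest tilt.

At imaging, the cell experiences a few minutes of tricaine anaesthesia, far too little to change clone numbers or its accumulated fluorescent protein. Calibration accounts for differences in brightness.

Under independent growth, the final shares should therefore stay close to the verified input shares, about one third each on average, with some scatter between fish and no consistent winner. A large, repeated excess of one clone, beyond what the precision of the growth matching allows, would point to an interaction between clones.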